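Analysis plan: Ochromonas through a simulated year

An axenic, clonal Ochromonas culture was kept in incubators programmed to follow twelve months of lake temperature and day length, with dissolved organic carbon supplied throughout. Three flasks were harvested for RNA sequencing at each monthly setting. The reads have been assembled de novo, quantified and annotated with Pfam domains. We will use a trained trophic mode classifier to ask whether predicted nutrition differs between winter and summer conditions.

We will classify each flask's whole expression profile directly. Database choice can alter trophic calls when a species' transcripts must be picked out of community RNA, because gaps in the reference then resemble silent genes. These flasks contain one organism, so there is no species binning to repeat with a second database.

For profiles meeting the model's completeness rule, we will retain its selected Pfams, enter zeros for missing features, apply the training scaler and predict. We will then compare replicate calls across months and report any change as a predicted shift.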